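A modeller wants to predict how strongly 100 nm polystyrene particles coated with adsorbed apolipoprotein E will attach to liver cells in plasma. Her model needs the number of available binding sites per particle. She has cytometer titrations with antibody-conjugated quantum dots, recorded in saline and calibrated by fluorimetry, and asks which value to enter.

Such readings arise when many particles cross the laser together, since one alone scatters too weakly. At concentration C and illuminated volume V, an event contains CV particles. If each binds n dots of brightness b, the background-subtracted plateau is Fmax = CVnb.

With C, V and b fixed, the ratio of plateaus approximates the ratio of accessible sites. But n depends on the medium. In 50% plasma, even after target depletion, expect 5–20% of the saline fluorescence although the epitopes remain. Her input could be ten- to twentyfold too large.

She should therefore titrate to saturation in saline and depleted plasma at about 10¹² particles/mL, agitating for an hour at 37 °C and reading unwashed, then apply her calibration.

Two controls test the reasoning. Prelabelled, washed particles that stay bright in plasma show that b is unchanged. Plasma-exposed particles that label fully after washing show that the protein stayed. Assaying residual apolipoprotein E checks for competition.

She should enter her measured plasma count, since the typical range rests on few targets, and verify receptor binding separately.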